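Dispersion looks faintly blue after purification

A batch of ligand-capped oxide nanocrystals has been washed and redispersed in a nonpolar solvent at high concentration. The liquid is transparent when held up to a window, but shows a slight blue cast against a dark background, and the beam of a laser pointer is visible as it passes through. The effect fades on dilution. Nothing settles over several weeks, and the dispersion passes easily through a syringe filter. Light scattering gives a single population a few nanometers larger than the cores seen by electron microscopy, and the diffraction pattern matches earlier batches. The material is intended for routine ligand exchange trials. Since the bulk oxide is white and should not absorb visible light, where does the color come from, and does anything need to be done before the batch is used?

The color comes from Rayleigh scattering, and the batch is fine to use as it is.

Particles much smaller than the wavelength of light scatter blue several times more strongly than red. Against a dark background you see mainly that scattered light, whereas at a window you see transmitted light, which is barely affected. No absorption is needed. Each nanocrystal scatters very little, but at high concentration the total is enough to give a tint and reveal a laser beam, and it fades on dilution as you observed. The bulk powder looks white because its larger grains scatter all visible wavelengths about equally.

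Your other observations all describe a healthy dispersion. Light scattering should read a few nanometers above the core size because it includes the ligand shell and associated solvent. It is also very sensitive to aggregates, so a single small population, together with easy filtration and no settling, is good evidence that they are not a concern.

Go ahead with the ligand exchanges, and keep a little of the stock sealed as a reference. Comparing each product with it at the same concentration makes a handy first check, since a marked increase in haze or a turn toward milky white usually means the exchange has caused aggregation.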